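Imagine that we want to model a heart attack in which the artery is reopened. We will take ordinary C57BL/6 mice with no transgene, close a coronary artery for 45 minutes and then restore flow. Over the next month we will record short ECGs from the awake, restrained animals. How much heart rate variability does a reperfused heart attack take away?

Your answer may depend on the mouse. After permanent ligation in restrained MerCreMer mice, where this effect is known, variability scarcely shifts on C57BL/6 but sinks about 60–80% below unoperated levels in 129/Sv hybrids. Laboratories get differing results, so test your reperfusion model before spending a cohort. Take ten-minute ECGs from infarcted and sham C57BL/6 mice at one week. If variability clearly drops, carry on. If it stays put, with real infarcts and enough mice, pilot C57BL/6 × 129 F1 animals against shams, allowing for the loss of about half, as with permanent ligation.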